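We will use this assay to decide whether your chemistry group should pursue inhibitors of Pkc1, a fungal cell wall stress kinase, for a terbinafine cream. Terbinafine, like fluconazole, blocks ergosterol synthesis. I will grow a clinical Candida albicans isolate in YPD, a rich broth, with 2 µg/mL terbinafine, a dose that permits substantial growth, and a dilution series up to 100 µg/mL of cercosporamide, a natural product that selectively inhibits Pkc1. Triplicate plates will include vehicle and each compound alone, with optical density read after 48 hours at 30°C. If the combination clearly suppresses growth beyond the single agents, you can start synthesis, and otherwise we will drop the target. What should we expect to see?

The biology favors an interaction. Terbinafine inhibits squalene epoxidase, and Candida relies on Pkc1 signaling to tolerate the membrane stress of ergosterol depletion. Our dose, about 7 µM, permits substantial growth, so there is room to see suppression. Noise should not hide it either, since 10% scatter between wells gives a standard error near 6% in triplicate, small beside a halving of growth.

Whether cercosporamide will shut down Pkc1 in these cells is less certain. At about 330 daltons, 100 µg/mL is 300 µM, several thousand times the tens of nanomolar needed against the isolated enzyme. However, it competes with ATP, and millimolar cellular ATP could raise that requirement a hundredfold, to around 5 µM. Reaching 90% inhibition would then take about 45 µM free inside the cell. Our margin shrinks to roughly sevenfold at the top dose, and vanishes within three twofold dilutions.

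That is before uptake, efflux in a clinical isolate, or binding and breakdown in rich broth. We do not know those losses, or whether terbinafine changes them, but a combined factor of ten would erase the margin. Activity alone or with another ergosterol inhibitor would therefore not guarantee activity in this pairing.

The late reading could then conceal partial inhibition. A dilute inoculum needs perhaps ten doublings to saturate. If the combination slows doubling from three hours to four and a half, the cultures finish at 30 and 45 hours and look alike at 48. Those estimates only show that the assay could fail, however. Since one mixture will decide the whole project, we should also ask whether these particular compounds work together. Wells containing each alone cannot tell us that.

No calculation from the set-up settles it. What has been found experimentally is that cercosporamide enhances fluconazole in Candida, so it can act in cells, yet it tends to fail with terbinafine, even though Pkc1 does support terbinafine tolerance. One compound may inactivate the other, but that cause is unproven, and the evidence across isolates and doses is thin. Better growth on adding cercosporamide to an inhibitory terbinafine dose would expose such interference.

We should expect little or no enhancement, and I am confident that this would not justify dropping the target. Let us base the assay on staurosporine instead, titrated around 37.5 ng/mL to a dose that barely affects growth alone. We should add a 24-hour reading to catch delayed growth and, because staurosporine inhibits many kinases, confirm sensitization by genetically impairing Pkc1 before synthesis starts.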